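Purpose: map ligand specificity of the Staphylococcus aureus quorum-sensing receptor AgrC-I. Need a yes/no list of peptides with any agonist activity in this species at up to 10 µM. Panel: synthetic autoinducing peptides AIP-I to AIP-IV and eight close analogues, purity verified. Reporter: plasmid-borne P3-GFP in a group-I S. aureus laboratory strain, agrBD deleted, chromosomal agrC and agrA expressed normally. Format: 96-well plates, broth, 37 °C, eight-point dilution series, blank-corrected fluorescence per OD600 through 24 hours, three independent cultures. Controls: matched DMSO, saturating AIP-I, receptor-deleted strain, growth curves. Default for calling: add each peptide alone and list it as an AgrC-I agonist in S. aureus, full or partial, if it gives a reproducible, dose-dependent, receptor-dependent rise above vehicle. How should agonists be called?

GFP per OD tells us that P3 fired, relative to how many cells there were, so let's see what else could raise it. A fluorescent peptide could, or one that acts on the promoter by another route, but either should also show up in the receptor-deleted strain. Growth inhibition could inflate the ratio by shrinking the denominator, which your growth curves would expose, and matched DMSO covers the solvent. Could a peptide merely alter the response to the cells' own AIP? With agrBD deleted, they make none.

Now, could a real agonist stay dark? Receptor and regulator have to be present before any signal arrives, and yours are expressed normally, with saturating AIP-I showing that the pathway works. Thiolactones can hydrolyse in warm broth, so a response might be brief, but you're reading throughout the 24 hours, and GFP outlasts the stimulus. A peptide that activates at low doses and impairs growth at high ones should be caught by the dilution series.

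The harder case is a very weak partial agonist, which might nudge AgrC without phosphorylating enough AgrA to move P3. An overexpressed receptor or a purified system might reveal that. But you're asking about activity in S. aureus, and you're testing in that species, with native receptor levels and the natural target promoter. A more sensitive artificial system could list peptides that do nothing in these cells. Your rule also demands no minimum fraction of the AIP-I response, so small, reproducible rises still count. Antagonists will look negative when added alone, which is the right answer for an agonist list, so competition assays wouldn't change the calls.

Go ahead with your default. Call a peptide an agonist, full or partial, when it alone gives a reproducible, dose-dependent, receptor-dependent rise above vehicle, and list the rest as showing no detectable agonism up to 10 µM.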